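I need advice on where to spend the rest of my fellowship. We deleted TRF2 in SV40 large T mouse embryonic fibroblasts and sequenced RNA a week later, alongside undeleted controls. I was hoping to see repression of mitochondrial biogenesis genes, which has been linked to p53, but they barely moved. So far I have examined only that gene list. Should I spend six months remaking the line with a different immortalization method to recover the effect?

Look at the p53 pathway in your existing data first. Rebuilding assumes that large T silenced it, yet these cells retain the p53 gene, and a week of uncapped telomeres can induce its targets despite the inhibitor. I would expect Cdkn1a to be clearly up.

Rank all genes by their signed differential expression statistic and test the Hallmark p53 set and a senescence set. Inspect Mdm2 and Gdf15 too, since Cdkn1a alone can rise by other routes.

If the targets rise together, a silent pathway cannot explain your result. Report that mitochondrial transcripts changed little despite p53 target induction. Partial dampening by large T remains possible, and the evidence on that is thin, so put your next effort into a small experiment in early-passage primary fibroblasts.

If the targets are flat, confirm that TRF2 and RAP1 declined, and use a colony assay to look for escapers that could have diluted the signal. Remaking the line becomes a reasonable investment when deletion is sound and the pathway still shows no response.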